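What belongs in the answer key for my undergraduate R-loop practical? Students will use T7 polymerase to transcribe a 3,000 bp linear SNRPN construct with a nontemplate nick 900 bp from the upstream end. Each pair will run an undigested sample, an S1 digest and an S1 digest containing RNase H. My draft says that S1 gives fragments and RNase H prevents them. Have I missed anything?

Your key needs reversing. S1 alone chiefly removes the trailing R-loop smear. Clear fragments appear when RNase H is there too, because it takes away the RNA that was protecting the template strand.

Students should predict a tight band at 900 bp, ending at the nick. The remainder runs as a smear at 3,000 − 900 − h, or about 1,900–2,000 bp if we take the hybrid length h to be 100–200 nucleotides.

Add a lane with RNase H only, and share four substrates around the class: nicked and unnicked, each transcribed and untranscribed. Beforehand, pick an S1 amount that leaves nicked, untranscribed DNA almost whole. Include a demonstration that RNase H eliminates the S9.6 supershift, so nobody blames inactive enzyme.

For discussion, explain that forks remain on nicked DNA after RNA removal. The likeliest reason is hairpin formation in the displaced strand, although their gel could look the same if S1 merely ate the flap.

Give full marks for concluding that RNase H removes the RNA without necessarily rebuilding the duplex.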